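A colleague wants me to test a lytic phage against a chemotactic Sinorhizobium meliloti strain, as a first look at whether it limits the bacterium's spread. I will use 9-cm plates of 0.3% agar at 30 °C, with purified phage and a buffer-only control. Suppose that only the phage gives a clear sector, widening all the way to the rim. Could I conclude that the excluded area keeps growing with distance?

Inhibition by the buffer is the obvious objection, and the control would dispose of it.

But I would be treating the place where observation stops as the place where behaviour settles. Damage can create the conditions for its own repair, and a short record may capture only the damage.

Here, dead cells would leave attractant that could guide the surviving flanks back together. If so, I would be crediting the phage with far too much control over spread.

In E. coli, such straight-edged sectors can be transient: the fronts rejoin beyond the reach of a standard dish, and a thin infection travels on with them. I don't know that my organism follows suit, so I could claim only initial clearing. To go further, I will inoculate the corner of a 24-cm plate, place phage 2 cm ahead, prevent drying and image until the front has crossed, however many days that takes. I will track whether the gap at the front keeps widening or shrinks to a stable, narrow width.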